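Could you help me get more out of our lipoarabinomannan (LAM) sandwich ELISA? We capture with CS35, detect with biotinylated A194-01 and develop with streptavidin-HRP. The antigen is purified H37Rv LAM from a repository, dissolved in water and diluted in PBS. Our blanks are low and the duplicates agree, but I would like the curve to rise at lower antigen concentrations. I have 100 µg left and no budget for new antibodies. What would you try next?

I would deacylate the LAM. Many of the arabinan ends your antibodies recognize carry succinate or other esters, which probably block binding, and adjusting antibody concentrations cannot uncover them. Mild base removes esters while sparing the sugar linkages. Expect saturation with roughly eight- to tenfold less antigen.

1. Mix an aliquot with an equal volume of 0.5 N NaOH at 37 °C. Two hours is a starting guess, so also try 30 and 60 minutes.
2. Neutralize with equimolar acid and desalt.
3. Process a native control with premixed acid and base, then match both by recovered carbohydrate.
4. Coat CS35 at 10 µg/mL and block with 1% BSA.
5. Apply twofold dilutions from 12.5 ng/mL for 90 minutes, taking the treated series four steps lower. Detect with A194-01 at 250 ng/mL.
6. Divide the native EC50 by the treated EC50 to get your gain.

Do not judge the product by coating it directly. Base also strips the fatty acids that help LAM stick to plastic, although this carries no net penalty with antibody capture. Any benefit in urine or serum remains unproven.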